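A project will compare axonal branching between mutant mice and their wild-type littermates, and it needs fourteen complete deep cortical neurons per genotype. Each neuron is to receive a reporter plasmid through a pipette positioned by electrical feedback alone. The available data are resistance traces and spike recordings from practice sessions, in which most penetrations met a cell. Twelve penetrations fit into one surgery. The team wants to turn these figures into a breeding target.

A traceable neuron results from a chain of events: the tip meets a cell, the cell is a neuron, it survives and expresses plasmid, and its fill is usable. The probabilities multiply, and the practice traces describe only the first two links.

The third link depends heavily on the pipette solution. Saline and ACSF conduct well and so detect cells, yet can bring expression close to zero. Pulses open the membrane to the pipette's contents, and high sodium may then be harmful, though this mechanism is untested. No contact rate compensates for a zero, so use internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add 50–300 ng/µl plasmid and a dye for spotting blockages, then filter.

Contact is detectable because a membrane obstructs current. Take a 4–12 MΩ pipette in at 150 mbar, search at 15 mbar and 2 µm per second, and stop at an 8–10% rise built over consecutive steps. Release pressure without suction. Resistance should rise further; if it collapses, clear the tip and continue.

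Other things obstruct current too, so identity requires spikes. Record for 1–2 minutes, probe silent contacts with single 2–5 ms pulses of 10–200 nA, and discard those that never fire. Electroporate from about −12 V with 0.5–2 ms pulses at 50 Hz for one second. Map sites at least 200 µm apart and perfuse 4–7 days later.

It follows that mice = cells needed ÷ (penetrations per mouse × labelled yield × usable fraction). Taking a cautious yield of one in six and assuming 0.7 usable gives 14 ÷ (12 × 1/6 × 0.7), or ten per genotype.

Because the solution evidence comes from a single laboratory, add two or three pilot mice. Match their cells to logged sites and update both rates, checking solution and plasmid if nothing appears, or reducing voltage if clusters do.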